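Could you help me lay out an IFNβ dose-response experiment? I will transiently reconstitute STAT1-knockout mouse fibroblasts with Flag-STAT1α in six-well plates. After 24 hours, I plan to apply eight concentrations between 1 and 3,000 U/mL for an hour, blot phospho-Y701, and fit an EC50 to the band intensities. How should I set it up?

Transfected STAT1 can carry Y701 phosphorylation before any interferon is added, even in cells lacking IFNAR1. That would raise your curve's floor, shrink fold induction and obscure low-dose responses. Only unquantified blots from one fibroblast setting show this, and other systems behave well, so measure your own baseline first.

Blot phospho-Y701 and total STAT1 in untransfected, control-plasmid and Flag-STAT1α cells, with and without an hour of high-dose IFNβ. Duplicate the panel in IFNAR1-knockout fibroblasts. There, an untreated band seen with STAT1 but not control plasmid marks receptor-independent background.

The deciding comparison is untreated versus treated reconstituted cells, where you need a faint baseline and an obvious rise. If both lanes are strong, titrate the plasmid toward the STAT1 level of wild-type fibroblasts, or try weak inducible expression. Lowering expression may or may not clear the background, so rerun the panel.

Fit the eight-dose curve under conditions that pass. If none do, measure it on endogenous STAT1 in untransfected wild-type fibroblasts, since your knockout has none.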